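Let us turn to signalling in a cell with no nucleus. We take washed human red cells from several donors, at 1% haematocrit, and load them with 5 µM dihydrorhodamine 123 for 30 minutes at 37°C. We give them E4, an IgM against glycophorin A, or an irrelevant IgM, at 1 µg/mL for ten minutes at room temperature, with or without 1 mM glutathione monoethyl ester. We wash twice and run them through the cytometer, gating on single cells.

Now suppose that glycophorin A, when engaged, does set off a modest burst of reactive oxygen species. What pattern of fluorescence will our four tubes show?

The cytometer sees rhodamine 123 formed by oxidation of the probe, which haem and peroxide can drive in red cells. Haemoglobin autoxidation will give every tube some background. Haemoglobin also absorbs light, and without mitochondria some product will wash out, but these losses should be similar across tubes, shrinking a difference without usually erasing it.

I wonder about agglutination, since E4 is an IgM against an abundant antigen. Clumps would look brighter even without a burst, but the singlet gate excludes them. At roughly several thousand antibodies per cell, the remaining singlets should also be coated, so I expect mainly a loss of events, which is worth monitoring.

Could any bound antibody provoke oxidation? The irrelevant IgM cannot test that, because it does not bind. However, red cells lack Fc receptors, and washing removes plasma complement, leaving no obvious general route. This bears on specificity more than on the predicted pattern.

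I expect E4 alone to give the brightest tube, with a modest rightward shift. Irrelevant IgM should sit at baseline, irrelevant IgM plus ester at or slightly below it, and E4 plus ester back near baseline. Without a burst, E4 singlets would match their corresponding controls.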